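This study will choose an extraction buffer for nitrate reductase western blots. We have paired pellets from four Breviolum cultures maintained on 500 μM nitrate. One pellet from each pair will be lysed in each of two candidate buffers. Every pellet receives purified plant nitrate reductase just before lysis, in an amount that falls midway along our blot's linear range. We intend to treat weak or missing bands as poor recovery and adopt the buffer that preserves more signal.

Rationale: Blank lanes from nitrate-replete Symbiodiniaceae are ambiguous when the signal depends on the cells' own enzyme, which can be undetectable during steady growth. Such work calls for nitrogen depletion followed by a few hours of nitrate in the light. Here every sample contains a known, detectable amount of added enzyme. A missing band does indicate a technical loss, so we will use the existing pellets as planned.

1. We will match cell numbers within each pair and keep buffer volume, lysis time and temperature constant. The processing order will be randomised.
2. We will load the same fraction of each extract, placing paired samples on the same gel. Each gel will carry a dilution series of the purified enzyme, including the amount expected from complete recovery.
3. We will stain for total protein to check transfer, then probe and image without saturation. A membrane with blank standards or uneven transfer will be repeated.
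4. We will subtract local background from the band at the standard's position and convert its intensity to an amount using that membrane's standard curve.
5. We will calculate percentage recovery as 100 times the measured amount divided by the added amount expected in that lane. Missing bands will be reported as recovery below the detection limit.
6. We will calculate the difference between buffers for each culture and report all four differences, their mean and its 95% confidence interval. Repeat lanes will be averaged within their culture.
7. We will adopt the buffer with consistently higher recovery, or the simpler buffer if there is no clear difference. If both perform poorly, we will check for proteolysis, precipitation and interference with electrophoresis.

The conclusion will concern preservation and detection of added enzyme, since a spike does not measure how completely proteins are released from cells.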